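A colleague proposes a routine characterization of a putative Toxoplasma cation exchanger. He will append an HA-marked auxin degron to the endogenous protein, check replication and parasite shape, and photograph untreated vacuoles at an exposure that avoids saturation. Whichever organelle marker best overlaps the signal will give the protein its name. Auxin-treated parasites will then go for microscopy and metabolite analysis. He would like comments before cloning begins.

A quick result could name the exchanger after the wrong organelle, with every health check passed. A putative transporter in this parasite shows how. Its untreated degron fusion builds up transiently near the nucleus, while a small tag on the same terminus puts it in the inner membrane complex of forming daughters. Replication and shape give no hint of trouble. This is a qualitative observation on a single mAID-3HA fusion, with no established cause, so the exchanger may or may not follow suit. I recommend these changes to find out.

1. He should build a small-epitope knock-in, for example with 3xTy, in parallel with the degron line.

2. He should photograph both without auxin, together with a marker for the anticipated organelle. The parasites must be at the same stage, because location can vary with stage even with a small tag.

3. He should add a long exposure. The transporter fusion shows at its destination only when overexposed, so his unsaturated images could miss a similar pool.

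4. He should establish that depletion is trustworthy. Besides the planned checks on untreated replication and shape, this takes efficient protein loss, rescue by a degron-free copy and agreement with an independent knockdown. Odd staining alone is no reason to discard the line, since the misplaced transporter fusion passes these checks.

5. He should collect metabolites from both parent and degron parasites, with and without auxin, to tell strain differences from treatment effects.

Concordant images would show no degron-specific shift, while leaving room for an artefact shared by the tags. With discordant images, the small tag deserves provisional preference, more so if depletion harms the organelle it labels, and another tag position can address remaining doubt. I would approve the project with the second line added, using that line for the working location and the validated degron for depletion.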